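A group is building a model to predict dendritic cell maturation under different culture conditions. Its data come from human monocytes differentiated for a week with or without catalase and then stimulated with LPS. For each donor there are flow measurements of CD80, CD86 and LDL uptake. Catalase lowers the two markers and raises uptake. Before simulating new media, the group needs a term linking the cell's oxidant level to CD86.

Most people would first enter catalase as a reduction in cellular oxidant and fit CD86 against it. A simple balance shows how that can give the wrong sign.

Let I be the internal oxidant level, E the external level, P production, k internal clearance and d membrane exchange. At steady state, P = kI + d(I − E), so I = (P + dE)/(k + d).

Lowering E must lower I if everything else stays fixed. Over days of differentiation, however, P can change, and I rises whenever the gain in P exceeds d times the fall in E. External peroxide can decline by about a third while the internal signal grows by more than half. Evidence is sparse and compensatory production remains a hypothesis, so each quantity needs its own measurement.

Obtain E from supernatants with Amplex UltraRed and peroxidase. As a proxy for the change in I, use CellROX in the same cultures and compute R = (T − T₀)/(U − U₀) per donor. Here T and U are treated and untreated median fluorescence, and T₀ and U₀ are their unstained backgrounds. Add an early sample, because LDL uptake can respond within a day.

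R supplies a direction, but the causal term requires moving I independently. Cross both arms with vehicle, DPI (10 µM) or MitoQ (20 nM), titrated to lower the signal and spare viability. Reversal of catalase's effect supports a negative term, with more oxidant giving less CD86. Mimicry or enhancement supports a positive one.

P may also depend on LDL uptake, so block uptake and remeasure oxidants. Titrate LRP1 or LDL receptor antibodies in each arm, as 10–15 µg/mL may reduce control CD80/CD86. Establish specificity with glutathione peroxidase, whose effect may be weaker, along with inactivated catalase and endotoxin testing.

Leave the species and source unspecified, since CellROX is not selective for H₂O₂ and DPI inhibits mitochondrial flavoproteins besides NADPH oxidase. Restrict predictions to prolonged extracellular scavenging in these cells.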